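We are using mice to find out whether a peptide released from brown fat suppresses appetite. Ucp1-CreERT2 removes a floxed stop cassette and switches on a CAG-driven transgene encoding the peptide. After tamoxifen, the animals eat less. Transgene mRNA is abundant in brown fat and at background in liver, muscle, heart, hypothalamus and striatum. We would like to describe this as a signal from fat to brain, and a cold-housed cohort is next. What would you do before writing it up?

I would first map where the transgene could have been switched on. Ucp1-CreERT2 is highly selective for brown fat, but it can also recombine in a small fraction of choroid plexus cells. The plexus makes cerebrospinal fluid, so peptide produced there could reach the brain without coming from fat. Your two brain samples do not test this, and adding likely organs would leave other small structures unsampled.

1. Cross this same inducible line to Rosa26-tdTomato. Constitutive Ucp1-Cre is no substitute, because its pattern can differ.
2. Induce at the age, dose schedule and temperature used for the feeding work. Include Cre-negative mice to judge autofluorescence and carriers without tamoxifen to judge leak.
3. Examine organs widely under a fluorescence stereomicroscope, then section to identify the labeled cells. Cut through the brain ventricles without pulling out the plexus.
4. Let that map set your PCR list. In the peptide mice, isolate each positive structure and assay stop cassette excision and transgene mRNA. The reporter may recombine more easily than your construct, so red cells are only candidates.
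5. In the cold cohort, measure the transgene in white fat as well. Browning need not activate it, because Cre and tamoxifen must be present together.
6. If an extra site makes the peptide and could affect appetite, repeat the feeding experiment with an independent driver or local Cre delivery to brown fat.

The plexus evidence is slim and qualitative, and it does not show that your transgene is active there. Steps 3 and 4 will address that. Should you publish first, write: "Transgene mRNA was induced in brown fat but not detectably in liver, muscle, heart, hypothalamus or striatum. We did not examine choroid plexus, where this driver has been described as labeling a small fraction of cells."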